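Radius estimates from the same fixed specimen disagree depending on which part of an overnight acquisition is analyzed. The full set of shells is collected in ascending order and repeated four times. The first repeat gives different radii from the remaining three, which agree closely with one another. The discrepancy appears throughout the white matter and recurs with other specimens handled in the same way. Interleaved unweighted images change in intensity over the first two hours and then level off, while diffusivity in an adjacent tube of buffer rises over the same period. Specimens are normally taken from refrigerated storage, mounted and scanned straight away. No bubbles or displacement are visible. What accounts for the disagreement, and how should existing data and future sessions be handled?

The specimens are almost certainly warming up during the first repeat, as the rising buffer diffusivity indicates. Temperature changes both diffusion and relaxation, and ascending shell order turns that drift into a false dependence on b-value, biasing the radii.

- For existing data, discard the first repeat and pool the other three, checking that they begin after the plateau. Use diffusivities appropriate to the settled temperature. Normalizing to unweighted images cannot rescue the first repeat, because diffusivity also changed.
- Before future sessions, let specimens reach room temperature over several hours, then settle in the bore. Start once buffer diffusivity and unweighted intensity are stable within about 1% over 30 minutes.
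- During acquisition, interleave shells and log temperature beside the specimen. If gradient heating causes further drift, use regulated airflow.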